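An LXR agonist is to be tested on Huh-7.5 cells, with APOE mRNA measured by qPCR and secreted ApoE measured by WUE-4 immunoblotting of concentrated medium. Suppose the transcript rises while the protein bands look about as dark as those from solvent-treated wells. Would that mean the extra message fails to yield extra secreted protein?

Start from what produces a band. Each ApoE form contributes its amount multiplied by its detectability. In Huh-7.5 samples, sialylated ApoE yields less WUE-4 signal than desialylated ApoE, and denaturing electrophoresis leaves that difference in place.

As a simplified model, let N be total ApoE, f the sialylated fraction and q its relative detectability, which is below one. Summed signal is then proportional to:

N × [1 − f(1 − q)].

The bracket drops out of an agonist-to-solvent ratio only when it is the same in both. Treatments can change sialylation, so a rise in f could offset a rise in N. Whether the bias is large enough to hide a real increase isn't established.

With no value for q, the practical solution is to bring f toward zero everywhere. Incubate agonist and solvent concentrates with neuraminidase at 37°C for an hour, alongside enzyme-free mock reactions. Blot them together and look for the upper bands to collapse into a faster one. Use the ratio between digested samples to decide whether protein follows mRNA.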